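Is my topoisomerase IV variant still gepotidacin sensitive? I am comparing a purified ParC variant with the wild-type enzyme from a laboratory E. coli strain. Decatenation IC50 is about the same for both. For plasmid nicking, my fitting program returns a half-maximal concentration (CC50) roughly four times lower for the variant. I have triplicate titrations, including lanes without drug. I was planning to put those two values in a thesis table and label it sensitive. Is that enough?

First compare how much nicking the drug adds at saturation. For each enzyme, calculate A = plateau minus its own drug-free baseline, both as percentages of input plasmid, using matched amounts of comparably active enzyme. Tabulate A(variant)/A(wild type) with replicate error.

Your current numbers leave the answer undetermined. Gepotidacin can inhibit decatenation while trapping few complexes, and a tiny cleavage response can have a very low CC50. If A has collapsed, that supports biochemical resistance. Write "sensitive" only if A is preserved as well as potency.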